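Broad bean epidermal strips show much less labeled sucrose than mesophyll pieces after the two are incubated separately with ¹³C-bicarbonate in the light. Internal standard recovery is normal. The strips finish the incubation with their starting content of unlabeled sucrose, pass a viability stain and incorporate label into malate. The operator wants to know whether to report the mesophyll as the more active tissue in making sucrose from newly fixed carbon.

Report that conclusion after the normal calculations. A weak signal from peeled tissue is suspect when the tissue dies or loses its metabolites during incubation. Lupin epidermis, for example, loses almost all its alkaloids in medium despite being a major producer. In such cases, the label must be given to the whole leaf and the peel taken at harvest.

Here the strips kept their unlabeled sucrose, so there is no sign of that loss. They are also alive, and their labeled malate shows that the precursor reached working cells. There is no reason to redesign the experiment.

Correct the sucrose signals for natural isotope abundance, then normalize to the internal standard and tissue mass. Calculate percent labeling as 100 × labeled / (labeled + unlabeled). Compare both the labeled amount and the percentage across replicate leaves, since different starting pools affect percentages. If mesophyll leads in both, state that it makes more sucrose from newly fixed carbon under these conditions. Include the starting and final sucrose contents so readers can see that the strips were sound.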